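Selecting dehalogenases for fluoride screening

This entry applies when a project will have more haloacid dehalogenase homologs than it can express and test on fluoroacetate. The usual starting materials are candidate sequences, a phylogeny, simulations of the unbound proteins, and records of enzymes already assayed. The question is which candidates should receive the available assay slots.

1. Retain candidates regardless of pocket size or clade, because neither separates defluorinators from nondefluorinators.
2. Train a classifier on untrimmed sequences of assayed enzymes. The C-terminus contributes to defluorination in one homolog pair and may in others.
3. Compare it with nearest-homolog ranking on withheld clusters, grouping mutants with parents, so that close copies cannot inflate performance.
4. Assay about twelve diverse high and low scorers with controls to measure enrichment.
5. Start with the classifier if it wins and enriches. Otherwise use homolog ranking if predictive, or select for diversity.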